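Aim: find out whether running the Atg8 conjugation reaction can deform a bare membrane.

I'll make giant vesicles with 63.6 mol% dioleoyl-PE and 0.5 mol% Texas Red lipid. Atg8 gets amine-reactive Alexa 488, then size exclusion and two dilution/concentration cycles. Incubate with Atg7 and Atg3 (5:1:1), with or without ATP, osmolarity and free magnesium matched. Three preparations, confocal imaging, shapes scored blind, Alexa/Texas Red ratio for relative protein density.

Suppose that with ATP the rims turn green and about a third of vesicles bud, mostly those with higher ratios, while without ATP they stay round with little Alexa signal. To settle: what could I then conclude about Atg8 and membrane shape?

My first question is whether the green rims mean conjugation. These vesicles are full of PE amines, so leftover reactive dye could label them directly. But size exclusion and two further washes should remove nearly all of it, and any remainder would label the vesicles without ATP too. The same comparison argues against simple adsorption of Atg8. ATP-dependent rims in the presence of Atg7 and Atg3 are best explained by Atg8-PE.

Next I wonder whether the vesicles would bud anyway. DOPE at this level favours curvature, and slight deflation supplies the spare area that buds need. To explain my result, though, those effects would have to differ between the two conditions. The lipids are the same, osmolarity and free magnesium are matched, and the controls stay round. Budding also follows protein density within the ATP sample, which a general solution effect would not readily produce. The composition may make bending easier, but it doesn't account for the difference.

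Could budding itself inflate the density reading? An unresolved bud puts more membrane in a pixel, but that raises both fluorescence signals, so the ratio largely cancels it. Curved membrane might also favour conjugation, so I wouldn't rest causation on the correlation alone. The ATP comparison, starting from the same round vesicles, supplies that evidence.

I could therefore conclude that running the Atg8 conjugation reaction is sufficient to deform these PE-rich membranes, without other autophagy proteins or a cytoskeleton, and that budding is associated with higher Atg8 density. The likeliest reading is that Atg8-PE accumulating on the outer leaflet generates curvature. I wouldn't yet have distinguished insertion from crowding or oligomerisation, excluded a supporting role for the enzymes, or shown that this shapes autophagosomes in cells, but the question I set would be answered yes.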